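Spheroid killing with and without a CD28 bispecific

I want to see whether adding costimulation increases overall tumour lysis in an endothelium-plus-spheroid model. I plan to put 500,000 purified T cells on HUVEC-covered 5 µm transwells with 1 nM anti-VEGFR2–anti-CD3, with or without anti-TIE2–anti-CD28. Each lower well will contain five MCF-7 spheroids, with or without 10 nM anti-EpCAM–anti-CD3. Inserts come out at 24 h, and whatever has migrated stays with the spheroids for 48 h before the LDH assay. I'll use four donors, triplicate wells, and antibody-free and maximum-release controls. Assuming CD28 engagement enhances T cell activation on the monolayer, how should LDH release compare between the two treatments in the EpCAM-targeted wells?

The main thing I would check is where your LDH comes from. The assay works best when targets are the only cells dying, whereas here damaged HUVECs can release enzyme into the lower well, and migrated T cells can die there. Costimulation could increase both, and with only five spheroids that background may be appreciable. However, your matched wells without anti-EpCAM–anti-CD3 capture the endothelial contribution and much of the T cell contribution. Extra T cell death caused by the EpCAM construct would have to rival tumour lysis to mislead you, which is unlikely given how much less LDH lymphocytes contain than MCF-7 cells.

Costimulation might also loosen the monolayer and let more T cells through. That is plausible, but you are asking about overall lysis, so greater delivery counts as part of the effect. It would matter only if you claimed greater potency per cell.

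I expect higher LDH release with anti-TIE2–anti-CD28 in the EpCAM-targeted wells, because better activated and probably more numerous T cells reach the spheroids. Subtract each treatment's own no-EpCAM wells, rather than only the antibody-free control, and compare within donors. The gap will narrow if the CD3-only arm already approaches maximum release.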